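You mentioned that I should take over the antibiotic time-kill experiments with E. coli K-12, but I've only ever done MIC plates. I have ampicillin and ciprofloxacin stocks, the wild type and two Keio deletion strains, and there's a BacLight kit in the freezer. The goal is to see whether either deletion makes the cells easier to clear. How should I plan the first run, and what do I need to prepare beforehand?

Use colony counts and skip BacLight, since membrane staining misses ciprofloxacin killing. Start with one drug to keep plating manageable.

1. Streak all three strains, checking that the wild type is BW25113, the Keio parent. Confirm the deletions by PCR and measure broth MICs.
2. Prepare LB, PBS and about 40 antibiotic-free plates.
3. Dilute overnight cultures 1:1,000 and shake at 37°C to OD600 0.2, without kanamycin.
4. Add drug at ten times the wild-type MIC, keeping untreated controls.
5. Sample at 0, 1, 2, 4 and 24 hours. Wash off the drug, dilute tenfold serially and spot 10 µL.
6. Count at 16 hours and recheck at 48.

Plot log survival, then repeat on three days. If MICs differ, also compare at matched MIC multiples to separate susceptibility from tolerance.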